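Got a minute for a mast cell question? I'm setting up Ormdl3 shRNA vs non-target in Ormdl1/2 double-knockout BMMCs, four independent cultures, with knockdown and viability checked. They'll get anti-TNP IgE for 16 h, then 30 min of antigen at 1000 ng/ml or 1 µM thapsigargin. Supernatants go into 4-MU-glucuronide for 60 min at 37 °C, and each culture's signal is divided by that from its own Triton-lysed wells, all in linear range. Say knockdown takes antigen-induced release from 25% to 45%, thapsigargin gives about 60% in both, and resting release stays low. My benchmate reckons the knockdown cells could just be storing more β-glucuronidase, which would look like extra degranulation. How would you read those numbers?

Your benchmate's idea would matter if you were comparing raw supernatant fluorescence. Percent-release assays were worked out on mast cells and basophils with preformed enzyme in their secretory granules. They rely on that enzyme being stable, fully recovered by lysis and similarly available for release across groups. BMMCs are just that kind of material, and you divide each culture by its own total. If knockdown doubled the store, both supernatant and lysate signals would double, and within the linear range the percentage wouldn't move.

The subtler possibility is that knockdown changes where the enzyme sits, since altered sphingolipid metabolism could shift it between releasable granules and other lysosomes. To explain 25% becoming 45%, the releasable share would have to rise about 1.8-fold. That should also raise thapsigargin-induced release, yet you get about 60% in both, so it is unlikely. Leakage from fragile cells doesn't fit either, given the low resting release and your viability check.

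I'd read this as a real increase in antigen-induced degranulation, about 20 percentage points, when Ormdl3 is reduced in cells lacking Ormdl1 and Ormdl2. Antigen goes from eliciting roughly 40% of the thapsigargin response to 75%. Because thapsigargin bypasses the receptor to drive calcium entry, the pattern points to stronger FcεRI-dependent activation with similar secretory capacity, although it doesn't identify the step affected. You can show your benchmate the lysate signal per cell, but even a difference there wouldn't explain these percentages.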